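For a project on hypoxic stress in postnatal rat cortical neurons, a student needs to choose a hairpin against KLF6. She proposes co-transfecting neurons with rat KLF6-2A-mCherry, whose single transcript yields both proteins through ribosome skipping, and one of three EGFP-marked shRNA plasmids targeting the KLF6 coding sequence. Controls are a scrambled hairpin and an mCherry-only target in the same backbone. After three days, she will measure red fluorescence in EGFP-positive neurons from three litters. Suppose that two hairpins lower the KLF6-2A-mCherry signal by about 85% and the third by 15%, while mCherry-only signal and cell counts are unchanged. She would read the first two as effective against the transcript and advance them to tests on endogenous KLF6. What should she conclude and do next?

The readout is mCherry, while the target is KLF6, so I need to be sure their fates are linked. A fusion reporter works because destroying the message removes both parts. Here the 2A peptide separates the proteins, which would matter for a treatment that degraded KLF6 protein. Hairpins act on RNA, however, and skipping happens only during translation. Cleavage within the KLF6 coding sequence leaves the downstream mCherry portion uncapped and destined for decay, so red fluorescence should follow knockdown.

Could the signal have fallen for another reason? Promoter competition, general suppression of translation or accidental targeting of mCherry should also lower the mCherry-only control, and that is unchanged. Loss of transfected neurons could bias the measurement, but cell counts are steady. The scrambled control and the weak third hairpin also argue against a generic response to hairpin expression.

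I know mCherry is long-lived, so I wonder whether three days is enough. But reporter and hairpin arrive together, leaving no large existing pool to clear, and any protein made early would tend to understate knockdown. Similarly, some green neurons may have missed the reporter plasmid, but that should affect all groups alike and is a poor explanation for a selective 85% fall across three litters.

What remains is whether a plasmid transcript predicts the behavior of the native one. The coding sequence is rat, matching the neurons, although native untranslated regions, abundance and protein turnover could change the depletion achieved. Effects on other genes also remain possible. Those limits would trouble me if she were claiming 85% loss of endogenous protein or attributing a hypoxia phenotype to KLF6. She claims only activity against the transcript, and her next experiment addresses the endogenous target directly.

None of these objections undermines her reading, and I am confident in it. She should conclude that the first two hairpins effectively silence the KLF6-containing transcript, set aside the third as weak in this assay, and take both good hairpins forward to tests on endogenous KLF6, as she proposed.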